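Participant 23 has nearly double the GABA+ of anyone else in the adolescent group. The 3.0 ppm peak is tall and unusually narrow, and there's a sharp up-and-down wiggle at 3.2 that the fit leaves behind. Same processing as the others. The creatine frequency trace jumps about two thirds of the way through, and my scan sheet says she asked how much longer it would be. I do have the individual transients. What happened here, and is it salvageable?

She most likely moved, leaving a subtraction artefact, and there's a good chance you can rescue the scan. Creatine at 3.0 ppm and choline at 3.2 should cancel between the ON and OFF transients. After a frequency or phase jump they may not, so leftover creatine makes the GABA+ peak tall and narrow, and leftover choline makes the wiggle. Don't use the current value.

The quickest check is to process the transients before and after the jump separately. If the first two thirds give a normal broad peak without the wiggle, you have both your explanation and a usable spectrum.

- Remove the transients around the jump, plus any with distorted creatine or extra lipid, always in complete ON/OFF pairs and ideally whole phase cycles.
- Realign frequency and phase with robust spectral registration. Check that the ON and OFF averages also line up with each other, since each can be well aligned internally yet still be offset.
- Keep the final third only if its linewidth and creatine amplitude match the earlier data and the step was just a few hertz. Alignment cannot undo a displaced voxel or editing pulses that were off target.

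My default would be to use only the data before the jump, which retains about 80% of the full SNR. Judge success by the disappearance of the wiggle and a peak width and fit error like everyone else's, rather than by whether the value looks typical.

Check when her water reference and T1 were acquired, too. If either came after the movement, it may not match the tissue you measured, and GABA+/Cr from the retained transients is the safer comparison.

If the early block still shows the artefact after realignment, exclude her on quality grounds. Either way, apply the same motion rule to the whole cohort, where smaller versions may be hiding, and report the result with and without her.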